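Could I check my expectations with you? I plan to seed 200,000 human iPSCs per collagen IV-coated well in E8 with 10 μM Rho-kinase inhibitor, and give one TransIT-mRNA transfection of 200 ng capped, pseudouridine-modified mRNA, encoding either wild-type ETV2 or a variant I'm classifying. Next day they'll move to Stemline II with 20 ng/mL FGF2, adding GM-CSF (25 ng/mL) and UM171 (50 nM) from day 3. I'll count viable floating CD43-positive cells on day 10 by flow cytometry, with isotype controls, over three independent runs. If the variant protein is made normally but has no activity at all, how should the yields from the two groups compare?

Let's draw two arms and follow what drives each. A pulse of wild-type ETV2 pushes iPSCs directly into a haemogenic endothelial programme, and FGF2, GM-CSF and UM171 then support the emergence and expansion of floating CD43-positive progenitors. An inactive protein gives us no such push, so that arm should behave like cells given an irrelevant mRNA.

Now we ask whether the medium could make blood cells anyway. The endogenous ETV2 gene is intact in both arms, and cells leaving E8 will differentiate somewhat. To close the gap, though, they would have to pass efficiently through mesoderm and haemogenic endothelium unaided. We supply no BMP4, Wnt agonist or VEGF, and GM-CSF and UM171 act mainly on blood progenitors that already exist. We should therefore expect a trickle at most.

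Next, do the other differences cancel? Both arms get the same reagent, dose and RNA chemistry, and the variant is made normally, so delivery and transfection stress should be similar if the RNAs are prepared alike. What doesn't cancel is the floating population itself, since cells that fail to convert may stay attached, or die and detach. Dead cells can bind antibody nonspecifically, and percentages would have very different denominators. But we are counting viable CD43-positive cells with isotype controls, so the remaining error should be far too small to imitate a productive culture. We just need to report absolute numbers per well.

So we expect wild-type ETV2 to yield plentiful floating CD43-positive cells on day 10, and the inactive variant to yield few or none. As a rough estimate, that means a gap of at least tenfold, and probably much more. We shouldn't expect half the wild-type yield, as though this were a heterozygote, because the transfected mRNA supplies essentially all the initiating activity. A mock-transfected well would show the floor that a complete null should match.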